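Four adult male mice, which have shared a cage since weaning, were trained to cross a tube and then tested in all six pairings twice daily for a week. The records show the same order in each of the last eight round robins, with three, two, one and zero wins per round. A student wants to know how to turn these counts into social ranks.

A tube contest reads out an existing relationship. Singly housed strangers meeting only there may lack one, and benefit from home-cage encounters first. These males share a cage, so their relationships have already had time to form.

In a linear hierarchy of n animals, the mouse ranked r beats the n−r below him. Thus wins equal n−r, and rank equals n minus wins. Assign ranks one through four directly, with no staged encounters. Stability varies among laboratories, so check it locally, as these eight matching rounds allow.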